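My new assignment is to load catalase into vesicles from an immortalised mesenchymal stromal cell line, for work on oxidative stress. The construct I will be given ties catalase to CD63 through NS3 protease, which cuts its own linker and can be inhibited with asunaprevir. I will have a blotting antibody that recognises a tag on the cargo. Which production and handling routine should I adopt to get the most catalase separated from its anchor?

I shouldn't assume that I can pause cleavage in culture and restart it in the tube. For Cre from suspension 293 cells, that approach leaves the cargo tethered. Inhibitor-grown vesicles carry almost nothing but fusion, drug-free ones yield cleaved cargo with some fusion, and neither gains appreciably from up to 72 hours of warming. Whether catalase in stromal cells behaves that way is not established, so I need a pilot.

I will grow one culture without drug and one with 3 µM asunaprevir, then isolate both sets of vesicles at 4°C. I will split each, keeping one portion unwarmed at −80°C and holding the other at 37°C for 24 hours. Equal amounts of vesicles from all four go on one blot, with cell lysates alongside. I must work out the band sizes for my own construct.

The drug-free, unwarmed lane is the one to beat. I will adopt drug or warming only if it gives more cleaved catalase than that lane. Otherwise I will omit both, and try the C1A/S155D DnaB mini-intein if cleaved cargo is scarce.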